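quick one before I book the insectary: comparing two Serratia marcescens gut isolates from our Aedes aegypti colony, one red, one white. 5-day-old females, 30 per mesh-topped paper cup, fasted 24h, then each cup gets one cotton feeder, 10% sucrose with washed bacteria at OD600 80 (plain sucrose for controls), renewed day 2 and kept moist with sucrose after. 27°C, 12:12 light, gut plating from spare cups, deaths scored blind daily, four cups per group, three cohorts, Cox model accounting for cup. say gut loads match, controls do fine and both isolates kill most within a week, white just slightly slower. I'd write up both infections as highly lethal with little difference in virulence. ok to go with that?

Consider what a female has to live on in that cup. She has fasted for a day, and her only food and water is a very dense bacterial slurry, roughly tens of billions of cells per mL. Hunger will probably make her take a first meal, but she may then avoid the feeder. Serratia also metabolizes sucrose, so at that density the pad could lose sugar, turn sour and become fouled. Topping it up restores some sugar but leaves the bacteria and their products in place. A fasted female that stops drinking at 27°C can die within a few days, which fits your timescale.

Healthy controls argue against the cups, climate or fast alone being lethal, but they have a palatable feeder. Matching gut loads make unequal colonization unlikely, yet don't show continued feeding, because one small meal can seed a population that then multiplies. Washing removes spent medium, so carryover worries me little, though it can't prevent new products forming on the cotton.

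Serratia certainly can kill mosquitoes, so the deaths may be due to infection. The trouble is that two equally unpalatable feeders could also give two similar, steep curves and hide a real difference in virulence. The white isolate's slight delay might only mean that it is a little less off-putting.

I wouldn't use that wording on this design. Book the insectary, but make two changes. First, limit exposure to a few hours, with food dye in all feeders so you can keep only fed females, then give everyone fresh cotton with clean sucrose. Second, add water-only cups to show how quickly starvation kills. If both isolates still colonize and kill most females with clean sugar available, your reading is well supported. I can't say starvation would be the main killer, but I'm confident the current design couldn't exclude it.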